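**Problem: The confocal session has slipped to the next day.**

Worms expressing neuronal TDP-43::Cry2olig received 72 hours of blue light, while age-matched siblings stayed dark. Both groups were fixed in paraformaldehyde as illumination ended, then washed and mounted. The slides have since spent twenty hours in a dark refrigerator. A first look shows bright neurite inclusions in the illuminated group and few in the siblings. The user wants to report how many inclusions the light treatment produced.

**Assessment:** An overnight wait matters when the animals spend it alive. In living worm neurons, these inclusions can show no photobleaching recovery after six hours of darkness and yet dissolve by roughly twelve, with the signal eventually turning mainly nuclear. Reports from different labs are mixed, so anyone planning delayed live assays should measure that lifetime in their own strain.

These worms were fixed at lights-off. Fixation crosslinked the protein in place and stopped cellular turnover, so the slides represent the end of illumination. No dark time course or repeat induction is needed.

**Action:** Image and count as planned.

1. Code the slides so that the scorer cannot identify the groups.
2. Acquire stacks of the same neurons with identical settings, making the routine check for intact morphology and adequate signal.
3. Score a constant stretch of neurite, such as the 20 micrometers nearest the cell body.
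4. Subtract the dark group's mean from the illuminated group's mean, treating each animal as one observation.

Report the difference, with its uncertainty, as the light-induced inclusion count at lights-off.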